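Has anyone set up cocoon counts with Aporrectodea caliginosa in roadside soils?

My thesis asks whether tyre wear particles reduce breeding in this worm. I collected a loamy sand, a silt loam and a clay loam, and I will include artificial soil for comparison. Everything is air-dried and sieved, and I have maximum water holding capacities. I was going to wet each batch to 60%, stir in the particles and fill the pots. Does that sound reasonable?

Your clay loam might yield hardly any cocoons, even in the controls. Worms respond to how tightly water is held, and a percentage of capacity does not tell you that. While 40–60% serves well in artificial soil, a fine soil at 60% can be near −1,600 hPa. On the pF scale, the log10 of suction in hPa, that exceeds 3. Cocoon output tends to fall above roughly 2 and can cease around 3.

Set every pot to one pF as follows.

First, pack triplicates of each soil to pot density and note their dry bulk density. Saturate them, then measure equilibrium water contents at several suctions between pF 0 and at least 2.5. A soil physics lab will have the suction table and pressure plate.

Next, use least squares to fit volumetric content θ to suction h:

θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n).

The residual and saturated contents are θr and θs, while α and n are shape parameters. Aggregated soils sometimes need a weighted sum of two such curves.

Your target is whatever pF the artificial soil reaches at 55% of capacity, typically near 1.6, or −40 hPa. Convert each soil's θ at that point using w = θ × water density/dry bulk density. The water needed is dry mass × (w − existing gravimetric content), counting any liquid carrying the particles. Natural soils often land at 65–80% of capacity, which you should accept and record. Lacking curves, try 70%, or 75% for the clay loam, and tune with a tensiometer.

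Also reverse your mixing order. Add particles to dry soil, fill the pots, and water each separately, or you will compact the soil. Two days later, check water content and ideally suction in wormless pots, then keep water content within 10% of the intended value.

Evidence for this target is narrow and concerns Eisenia fetida, so pilot your species and compare control cocoon counts between soils. Matching suction will not remove differences due to soil chemistry.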